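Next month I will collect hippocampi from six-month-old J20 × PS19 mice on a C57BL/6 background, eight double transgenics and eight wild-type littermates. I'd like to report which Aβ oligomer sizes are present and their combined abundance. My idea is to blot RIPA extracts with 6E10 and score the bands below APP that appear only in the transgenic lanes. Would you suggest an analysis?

Scoring that way could list a 55 kDa "oligomer" that isn't Aβ. PS19 hippocampus yields a band of that size despite lacking human APP, so watch for it in your cross. It may well reflect 6E10 binding tau, though mouse IgG remains a candidate.

Quantify each band and total them without this one. If you need it, run age-matched PS19-only hippocampus, extracted identically, and a duplicate blot lacking 6E10. Even with blank controls, require confirmation by an end-specific Aβ antibody before adding it to your list.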